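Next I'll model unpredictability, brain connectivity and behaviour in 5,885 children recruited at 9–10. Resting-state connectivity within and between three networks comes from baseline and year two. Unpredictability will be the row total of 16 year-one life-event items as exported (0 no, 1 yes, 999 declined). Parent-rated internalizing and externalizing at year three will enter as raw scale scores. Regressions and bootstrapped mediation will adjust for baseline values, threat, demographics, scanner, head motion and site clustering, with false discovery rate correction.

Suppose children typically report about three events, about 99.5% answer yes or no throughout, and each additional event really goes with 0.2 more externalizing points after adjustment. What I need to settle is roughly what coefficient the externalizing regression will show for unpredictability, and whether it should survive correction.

Following one answer into the total, I see that a yes adds one event, but a declined item adds 999. About 0.5% of the children, roughly 29, will therefore score around a thousand or more while everyone else scores around three.

Is that enough to matter? With one refusal each, the added variance is about 0.005 × 999², or 5,000. Genuine counts have a variance of perhaps 4. The slope shrinks to roughly 0.2 × 4/5,000, or 0.00016, and multiple refusals shrink it further. Ordinary extremes in behaviour or connectivity have nothing like this leverage. Covariates, clustering and bootstrapping leave the codes in place, so the regression essentially compares decliners with everyone else.

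Assuming a residual standard deviation of roughly four or five points, I get a standard error near 0.0008, which swamps that slope. Even if decliners scored two points higher, the coefficient would be only about 0.002, and would reflect declining.

I expect a coefficient of effectively zero, about 0.0002 give or take 0.001, that should not survive correction. The mediation estimates would be corrupted too. I would recode 999 as missing before summing, then impute or exclude incomplete totals. That should recover about 0.2, with a rough standard error of 0.03, comfortably surviving correction.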